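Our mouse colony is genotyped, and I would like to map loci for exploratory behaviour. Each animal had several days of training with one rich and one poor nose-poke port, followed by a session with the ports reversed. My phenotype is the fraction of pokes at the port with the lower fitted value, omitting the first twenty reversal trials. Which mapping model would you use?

These pokes arise when values have switched but a mouse visits its former favourite, whether from habit or exploration. Habit can outlive relearning by dozens of trials, so despite your cutoff you could map habit loci.

Before mapping, split the fraction into old-port and new-port rates, each over trials when that port was valued lower. Also score late training, where habit and value agree. Use that cleaner phenotype in a mixed model accounting for kinship. A locus affecting only old-port returns may reflect habit or slow relearning.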